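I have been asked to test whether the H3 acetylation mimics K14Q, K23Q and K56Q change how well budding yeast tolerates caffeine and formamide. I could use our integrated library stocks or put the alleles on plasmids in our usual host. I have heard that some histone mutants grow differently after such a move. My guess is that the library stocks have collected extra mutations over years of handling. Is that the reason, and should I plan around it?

I should plan around the discrepancy, because it is real. On plasmids in a new host, some alleles shed mild sensitivities, one or more loses a strong response to caffeine and hydroxyurea, and several grow worse on formamide and even rich medium. Both of my chemicals are involved.

My explanation is only a candidate, though. Plasmid copy number or the host's background might equally be responsible, and it isn't settled which version is more faithful. Simply switching to plasmids would be betting on my guess. I need to see whether tolerance follows a newly integrated allele.

First, I'll take a verified haploid with a marker in place of HHT2-HHF2. In parallel transformations, I'll put each mimic cassette and a wild-type cassette at that site, using a different marker. I'll check for the marker swap, run flanking PCR, and then cross in the HHT1-HHF1 deletion. That takes plasmid copy number out of the comparison.

Next, I'll spot several independent, sequenced integrants per mimic beside the matched wild type on rich medium, caffeine and formamide. I'll allow for better or worse growth, and check in a cross that any difference segregates with the mimic.

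If I want to use a library stock, it must first be crossed to a known haploid of the same background lacking the same H3-H4 locus. I'd dissect about 10 to 20 tetrads alongside a control cross and spot both mutant and wild-type progeny. Normal viability and a phenotype that tracks the marked allele would let me use those progeny. If most spores died whatever their genotype, or the phenotype separated from the allele, I'd rebuild.

I won't drop a mimic just because a plasmid version looks normal. With only three alleles to test, I'll integrate all three and the wild-type control from the outset.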